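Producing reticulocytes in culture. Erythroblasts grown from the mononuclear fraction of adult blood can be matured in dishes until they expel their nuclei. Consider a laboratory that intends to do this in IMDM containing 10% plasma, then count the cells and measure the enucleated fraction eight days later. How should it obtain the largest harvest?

It should change the base, which supplement adjustments leave untouched. Human plasma-like medium (HPLM) gives more cells, and over half are enucleated on day 8, compared with about a quarter in IMDM. Whether IMDM later catches up is unresolved. Before faulting the cells, divide one batch between both media with matched supplements, density and feeding, and compare cell count multiplied by enucleated fraction. For a day 8 harvest, confirm the gain across donors and use HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin.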